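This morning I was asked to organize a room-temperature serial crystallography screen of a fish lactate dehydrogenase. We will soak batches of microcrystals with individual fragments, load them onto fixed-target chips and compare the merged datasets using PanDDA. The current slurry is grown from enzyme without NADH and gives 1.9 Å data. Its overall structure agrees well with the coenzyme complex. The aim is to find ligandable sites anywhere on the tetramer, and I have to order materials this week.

Before scaling up, I need to know whether the unbound map will be reproducible between chips. PanDDA flags departures from the average, and without NADH the surrounding loops may be mobile. Merging many microcrystals averages variation within a chip, but loop populations could still shift between batches and soaks. Those shifts could swamp the fragment signals despite good resolution and a familiar fold.

The main decision is therefore to grow the slurry with saturating NADH by default. We have no special need for its pocket, and compounds binding there would probably hit other dehydrogenases.

1. I will compare both structures around the cofactor site for missing residues, weak density and high B-factors. If NADH orders the region, or I cannot tell, it goes in.
2. I will add fresh NADH before the precipitant, starting at 5 mM. I want L/(L + Kd) above 0.95, where L is the free concentration after dilution and binding. Leaving it on ice for 15–30 minutes is just a precaution.
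3. I will omit pyruvate and inhibitors, keeping the substrate site available.
4. I will mock-soak a batch at our intended solvent concentration and duration, then check cofactor density and loop order. If occupancy drops, the soaks get NADH too.
5. I will analyze about 40 independent solvent-only merged datasets and several fragment soaks. Recurring loop events, particularly without fragments, would indicate heterogeneity. I would complete the ground-state model first, then change the protein state if they persisted.
6. I will examine extra density next to convincing ligands, which may be stabilizing real alternative conformations.

The evidence for this choice is slim and comes from conventional crystals, so the pilot is my check. I would return to apo slurry if it gave a clean pilot or we decided to target the NADH pocket. I cannot promise a hit rate, and inhibition will need its own assay. NADH goes on this week's order.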